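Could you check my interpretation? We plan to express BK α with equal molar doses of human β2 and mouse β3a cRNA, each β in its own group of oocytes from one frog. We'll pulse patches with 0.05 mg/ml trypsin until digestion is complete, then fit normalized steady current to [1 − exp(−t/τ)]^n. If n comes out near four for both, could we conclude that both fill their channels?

Equal doses of two subunits that use the same sites do make me pause, because rivals for limited places seldom divide them evenly. Indeed, coinjecting this pair equally gives essentially β2-like currents, for unknown reasons. Such mixtures need a 4- to 24-fold β3a excess and a fitted correction to the ratio.

But rivalry requires both to be in one cell, and each of your subunits has its oocyte's α to itself. Those are just the conditions your equation describes. An exponent near four suggests that four inactivation domains must be cut before a channel stops inactivating. Keep your doses, fit each group separately, and report that outcome as support for full occupancy.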